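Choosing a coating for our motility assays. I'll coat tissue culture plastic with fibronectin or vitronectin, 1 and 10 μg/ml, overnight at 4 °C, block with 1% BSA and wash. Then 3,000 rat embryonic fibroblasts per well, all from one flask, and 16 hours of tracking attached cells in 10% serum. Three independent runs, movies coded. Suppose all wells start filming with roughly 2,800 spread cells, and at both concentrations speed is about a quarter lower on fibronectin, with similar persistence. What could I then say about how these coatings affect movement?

We are measuring the displacement of cells that attached, so let's ask whether coatings with no effect on movement could still give this gap. They might if each captured a different subpopulation. But 2,800 of 3,000 is about 93% attachment, so the two tracked populations can differ by only about 200 cells each. To shift the mean by a quarter, those exchanged cells would have to differ in speed by roughly three and a half times the mean, and sort almost perfectly by coating. That is implausible. The cells are also already spread everywhere, which argues against delayed attachment masquerading as slow movement.

Next, what are they crawling on? Serum supplies vitronectin and some fibronectin, and fibroblasts deposit their own matrix over 16 hours. However, we have blocked the plastic and used the same medium throughout, so these additions should mostly make the surfaces more alike. If the coatings made no difference, we would expect matching speeds, whereas we see the same gap at both concentrations. Serum limits our claim to these conditions without explaining the result away.

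We can therefore say that, in 10% serum, these fibroblasts move about 25% more slowly on fibronectin-coated than on vitronectin-coated plastic, at both 1 and 10 µg/ml, with no evident change in how well they hold direction. This is an effect on movement that selective attachment cannot reasonably explain. If we want faster baseline migration, we choose vitronectin.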